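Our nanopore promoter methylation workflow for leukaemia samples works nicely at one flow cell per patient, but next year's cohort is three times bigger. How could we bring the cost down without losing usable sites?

I'd barcode three patients per flow cell and use adaptive sampling to enrich your promoters. Assuming you now sequence whole genomes on PromethION, that could cover the larger cohort with about the same number of cells, although library costs will still grow.

1. Find the depth you need by downsampling existing patients to 15x, 20x and 25x. Count promoter CpGs that pass your reporting minimum after confidence filtering, with strands combined if that is how you will report them. Tally CpG-rich and CpG-poor promoters separately. Depending on the caller, discarded calls can cluster at particular island sites, so a calculation from mean depth can badly underestimate the losses.

2. Build a target file covering about 2 kb either side of each transcription start site, plus roughly 5 kb of buffer to catch reads that begin nearby. Merge overlaps and aim for under 10% of the genome, as enrichment falls with larger targets.

3. Shear to about 8 to 10 kb and use native ligation barcoding, starting with around 1 µg per patient. Avoid PCR, which erases methylation. Pool equimolar amounts of similarly sized DNA, since the weakest barcode determines when you can stop.

4. Run for 72 hours and reserve enough library for two washes and reloads, roughly a day apart, because adaptive sampling tends to block pores faster. Budget on about three times the on-target yield until you have measured it.

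5. Pilot with three previously sequenced patients, comparing usable sites and methylation values in each, with the same model and the confidence threshold fixed at its whole-genome value. Move to four per cell only if the worst sample has room to spare in its CpG-rich promoters, and mix clinical groups across cells to avoid batch confounding.

The main sacrifice is off-target information. Rejected reads still give a useful copy number profile, but add any fusion or mutation loci you rely on to the targets.

If downsampling shows that half your depth is enough, two patients per cell without enrichment is simpler and keeps the whole genome. For only a few dozen promoters, Cas9 enrichment or bisulfite amplicons would be more economical. With hundreds of patients or scarce DNA, get a quote for capture EM-seq too.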